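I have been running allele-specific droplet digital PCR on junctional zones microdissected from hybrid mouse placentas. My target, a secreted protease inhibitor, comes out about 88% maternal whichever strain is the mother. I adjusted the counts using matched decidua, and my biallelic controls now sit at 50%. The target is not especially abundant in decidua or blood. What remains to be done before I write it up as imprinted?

Calling it imprinted now could credit trophoblast with the mother's transcripts. Maternal cells lining the invasion front travel with the junctional zone but are scarce in whole decidua, so their genes can evade your adjustment while controls behave perfectly. Droplets cannot tell which cell supplied a molecule.

Hybridize a probe to sections with the border intact. Maternal staining there makes your 88% uninterpretable, even if trophoblast stains too. Then repeat the assay on cultured or genotype-verified trophoblast from both crosses. Meanwhile, report maternal bias in the tissue, with fetal allelic usage unresolved.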